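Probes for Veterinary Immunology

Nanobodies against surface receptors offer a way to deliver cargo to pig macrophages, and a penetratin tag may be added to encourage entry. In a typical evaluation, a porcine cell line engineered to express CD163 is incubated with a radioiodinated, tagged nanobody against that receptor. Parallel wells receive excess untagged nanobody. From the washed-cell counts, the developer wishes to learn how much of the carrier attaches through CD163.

The customary calculation subtracts blocked from total counts, but it assumes that the competitor acts only at the receptor. With a penetratin-tagged probe, untagged nanobody may also reduce attachment elsewhere on the cell. The difference can then exceed true CD163 binding and should not be presented as conservative.

The remedy is to measure that reduction in the CD163-negative parent line. Incubate both lines with and without competitor, using equal cell amounts and identical conditions, and express the results as percentages of input. Subtract the parent line's reduction from the engineered line's reduction. The remainder estimates CD163 binding, and its uncertainty includes all four measurements. If the parent line loses a third as much as the engineered line, for example, only about two thirds of the blockable signal should be assigned to CD163.

Support for this approach comes from a single nanobody, so verify it in porcine cells. Labeled untagged nanobody should block almost fully and scarcely bind the parent line. The conjugate's two blocked readings should also agree. A higher reading in engineered cells calls for titrating the competitor on both lines.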